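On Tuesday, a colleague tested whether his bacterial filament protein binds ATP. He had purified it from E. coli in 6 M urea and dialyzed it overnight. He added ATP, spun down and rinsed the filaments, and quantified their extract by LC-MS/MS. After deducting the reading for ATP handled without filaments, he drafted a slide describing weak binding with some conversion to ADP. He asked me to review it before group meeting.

The slide could overstate binding and present leftover cellular ADP as product. Even urea-treated, dialyzed protein can retain both nucleotides from E. coli, and his blank contained no protein to reveal them.

I would ask him to repeat the run, adding same-batch filaments given no ATP and a buffer tube. Their difference, per mole of recovered monomer, is the starting load. He should deduct this from his blank-corrected occupancy for each nucleotide and show all three figures. With binding this weak, even traces matter, and the remaining gain must exceed replicate uncertainty.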